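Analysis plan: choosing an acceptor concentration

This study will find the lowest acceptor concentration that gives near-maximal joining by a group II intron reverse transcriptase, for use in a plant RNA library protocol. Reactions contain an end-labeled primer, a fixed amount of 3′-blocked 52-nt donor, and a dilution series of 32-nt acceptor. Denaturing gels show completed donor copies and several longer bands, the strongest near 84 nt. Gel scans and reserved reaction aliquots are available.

The concentration curve will use only signal shown to contain acceptor. Even an 84-nt product may lack it, because the enzyme can jump into another blocked donor, internally or at its end, and free primer may initiate at template ends. Since donor and acceptor compete, these contributions may change across the series and distort the curve's shape. Subtracting one blank would be only approximate.

1. We will run no-acceptor and primer-plus-acceptor controls alongside complete reactions, inspecting the no-acceptor lane near 84 and 104 nt. A native gel will check annealing.
2. We will measure U, the completed, unswitched signal, including non-templated additions but excluding primer and unfinished copies.
3. All longer material will be divided into size regions, each with intensity I, uncorrected for length.
4. At every concentration, each region will be excised, amplified independently of acceptor sequence, and sequenced. About 100 independent reads per region will place fractions within roughly ten percentage points.
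5. We will determine c, the fraction of reads beginning with a properly primed, completed donor copy, and a, the fraction of all reads in which that copy continues into acceptor. A few extra junction nucleotides, usually A, will be allowed. Each molecule will count once, including those reaching acceptor after a second donor copy.
6. Percent switched will equal 100 × Σ(I × a) / [U + Σ(I × c)].
7. Inferred donor-derived signal will be compared with the no-acceptor lane for approximate agreement. Where both show negligible side products, further replicates can use intensities alone.
8. We will plot the corrected percentages against concentration and select the lowest concentration on the plateau. Unsequenced points will be marked as upper bounds.

Evidence for mixed bands comes from one enzyme and gives no general error size. The weighting is unvalidated and sensitive to amplification bias, so large disagreements in step 7 will be investigated before we choose.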